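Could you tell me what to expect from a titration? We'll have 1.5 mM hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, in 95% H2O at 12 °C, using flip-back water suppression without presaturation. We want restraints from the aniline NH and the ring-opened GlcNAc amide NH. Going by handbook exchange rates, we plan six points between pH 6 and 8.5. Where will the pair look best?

Saturation transfer from water is the familiar threat to NH signals, but your suppression scheme already minimises it. The weaker point is that your range was drawn from data on other molecules. A general rule preserves the rates of its founding examples, so it can forbid conditions that a newcomer tolerates well. In two-photon microscopy, the cubic bleaching law of many dyes discourages high power, yet the DNA stain DAPI, fixed and excited near 590 nm, bleaches less steeply, for reasons unknown.

Your handbook similarly warns you away from base, predicting a best compromise at pH 7.5 to 8 and no amide above 9. But a tenfold error in each proton's rate constant can move the compromise a whole unit. I expect the weaker signal still to be improving at your last point, which you might mistake for the best available.

The reported optimum for this compound is pH 9.4, and the amide still supplies restraints there. Probably the aniline exchanges by protonation even in mild alkali, while the amide is unusually tolerant. Your buffer and temperature may shift the value, so add points at 8.8, 9.1, 9.4, 9.7 and 10, all at 12 °C. Follow the two protons individually, and record the NOESY where the weaker one is best. Then assign proton and carbon shifts there and at pH 6. If they barely differ, that supports using the structure across the range; otherwise, report it as the alkaline form.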